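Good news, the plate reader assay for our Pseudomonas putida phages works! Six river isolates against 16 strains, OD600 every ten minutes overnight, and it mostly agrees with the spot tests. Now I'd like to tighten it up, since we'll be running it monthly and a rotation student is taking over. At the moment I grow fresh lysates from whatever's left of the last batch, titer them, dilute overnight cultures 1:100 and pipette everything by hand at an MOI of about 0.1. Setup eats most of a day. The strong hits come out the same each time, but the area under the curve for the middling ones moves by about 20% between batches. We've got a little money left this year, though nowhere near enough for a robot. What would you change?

I'd stop remaking lysates from the last batch, since that costs time and lets the phages evolve. Make one large, filtered stock of each from your earliest material, refrigerate aliquots, freeze a master in glycerol and spot-titer before each run.

- Start hosts from frozen stocks and adjust them to one starting OD600, say 0.05 from log phase, because 1:100 dilutions let the real MOI wander.
- Spend the money on an electronic repeating multichannel pipette, and dispense from a deep-well plate with a fixed layout.
- Normalize each area to that strain's phage-free control on the same plate, over a fixed window such as ten hours, before regrowth dominates.

Some scatter is normal for middling hits, so run triplicates and include one such pair on every plate. Have the student do one run alongside you.

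If you haven't already, sequence the six stocks and check each de novo assembly for a second phage. One can persist through plaque purification, and you'd then be measuring their combined host range.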